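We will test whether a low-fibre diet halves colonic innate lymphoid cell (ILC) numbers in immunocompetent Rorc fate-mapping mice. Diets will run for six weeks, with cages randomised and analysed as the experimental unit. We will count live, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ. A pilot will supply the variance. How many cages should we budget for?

Review: Shared microbiota among cagemates will not create false replication, because the cage is already your unit. My concern is that the outcome depends on a lineage label being exclusive. A gene used by several cell types leaves its mark in all of them. Thus Trpv1-Cre, chosen to target pain and temperature neurons, also reaches position sensors serving back muscles.

Here αβ T cells carry the label, and those with little surface receptor escape your exclusions. If they formed half the gate and stayed constant, halving ILCs would lower the count by only a quarter. The study could miss a real effect, or mistake a T cell response for one.

Do not fix the cage number yet. Apparent T cells can represent roughly 40–80% of such gates, and must be removed by CD5 staining. Run the pilot on both diets with CD5 in a dedicated channel, and exclude positive cells animal by animal, without borrowing a published correction. Calculate sample size from the between-cage variance of the CD5-negative counts.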